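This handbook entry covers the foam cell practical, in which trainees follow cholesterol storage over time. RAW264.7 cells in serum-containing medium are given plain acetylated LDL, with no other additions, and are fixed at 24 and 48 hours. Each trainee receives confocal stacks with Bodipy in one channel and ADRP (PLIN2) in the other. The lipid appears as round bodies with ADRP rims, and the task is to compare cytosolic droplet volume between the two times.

1. Read the loading record first, because it determines how far a rim can be trusted. When LDL is enriched with cholesteryl hemisuccinate, ADRP can surround lipid that appears to be held in endolysosomes. Those rimmed bodies must be tested for LAMP-2 before being called droplets. Reports vary between labs, so verify this yourself if you adopt such particles.
2. Note that these cells received only acetylated LDL. Their lysosomes hydrolyze its cholesteryl esters, and the released cholesterol is re-esterified and stored in the cytosol. This is the standard true droplet condition, so the usual reading of ADRP applies and no extra stain is needed.
3. Segment the Bodipy channel with the same settings at both times, so that differences reflect storage rather than processing of the images.
4. Accept bodies with ADRP rims as droplets, since the marker is useful when lysosomal processing is intact.
5. Add up droplet volume within each cell and compare the times across independent cultures, because cells sharing a coverslip are not independent replicates.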